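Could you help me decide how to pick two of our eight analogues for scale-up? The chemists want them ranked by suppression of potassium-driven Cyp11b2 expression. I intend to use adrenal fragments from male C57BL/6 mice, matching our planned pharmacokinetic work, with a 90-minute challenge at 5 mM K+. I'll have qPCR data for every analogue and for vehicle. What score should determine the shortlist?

Change the donors before choosing a score. Male fragments show no detectable Cyp11b2 induction at 5 mM, so you could end up scaling up whichever analogues noise favored. Female fragments roughly double the transcript, which gives your compounds something to suppress.

Begin with a drug-free pilot in females. Perifuse one quartered adrenal at 3 mM throughout, and step the same mouse's other adrenal from 3 to 5 mM for 90 minutes. Subtract the control gland's reference-normalized Ct from the stimulated gland's to get ΔΔCt. Fold induction is 2^(−ΔΔCt). If there is no rise, fix the preparation first.

For the screen, retain that pairing and give each analogue from 60 minutes before the step until collection. Include vehicle and 10 nM tacrolimus, which eliminates induction. Your whole window is about one PCR cycle, so set group sizes from the pilot's scatter and treat analogues you cannot distinguish as tied.

Provided the vehicle group responds, shortlist the two that most convincingly bring induction down toward 1 in female tissue.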